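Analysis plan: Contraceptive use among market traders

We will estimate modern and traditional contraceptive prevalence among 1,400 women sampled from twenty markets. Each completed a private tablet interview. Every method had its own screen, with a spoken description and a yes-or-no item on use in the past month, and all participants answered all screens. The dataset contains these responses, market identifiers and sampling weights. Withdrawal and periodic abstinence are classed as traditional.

Most analysts would begin with weighted proportions of the recorded answers, and we will do the same.

That calculation falls short when women must volunteer their methods. Asking about each by name can then reveal considerable modern use, sometimes doubling reports of implants and injectables. The modern increase can match the traditional increase under any-use coding, and is expected to be larger under most-effective-method coding. Evidence for this pattern is mixed, so teams using an open question should test it locally by recording answers before and after prompts.

Our participants each answered a separate item on every method. Nothing depended on volunteering, and no further interview or adjustment is required.

Prevalence will be the weighted number of users divided by the weighted number of respondents. The main table will assign each woman to her most effective method, so women using both types will count as modern users. A second table will count every reported method. Both will describe self-reported use, with 95% confidence intervals allowing for clustering by market.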